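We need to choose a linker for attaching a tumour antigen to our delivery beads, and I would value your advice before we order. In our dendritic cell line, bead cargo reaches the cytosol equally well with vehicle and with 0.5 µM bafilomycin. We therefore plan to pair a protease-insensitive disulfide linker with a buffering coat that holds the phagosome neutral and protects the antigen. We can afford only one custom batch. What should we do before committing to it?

Hold the order until you know that escape survives at neutral pH. Bafilomycin can leave phagosomes mildly acidic, so your data argue only against a need for strong acidification. Your coat could remove the very trigger that delivery needs. This does not appear in every lab's hands, which is why you should check your line.

1. Track internalised pHrodo versions of your beads in live cells over the whole incubation. Compute (inhibited signal − initial signal)/(vehicle signal − initial signal) to see how much response remains. Calibrate with ionophores in known buffers for actual pH values.

2. Compare delivery under vehicle, bafilomycin and ammonium chloride. Keep the base in every solution at the lowest level that stops the fluorescence rising, and make sure detection is unaffected.

3. Vary antigen loading with total protein fixed, scoring cells with one bead, because similar percentages can conceal substantial losses.

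Proceed if delivery withstands both treatments and neutralisation is confirmed. If only the base stops it, postpone the coat and its linker choice. Mild acidity may be needed, although the base's effects on swelling and trafficking remain alternative explanations.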